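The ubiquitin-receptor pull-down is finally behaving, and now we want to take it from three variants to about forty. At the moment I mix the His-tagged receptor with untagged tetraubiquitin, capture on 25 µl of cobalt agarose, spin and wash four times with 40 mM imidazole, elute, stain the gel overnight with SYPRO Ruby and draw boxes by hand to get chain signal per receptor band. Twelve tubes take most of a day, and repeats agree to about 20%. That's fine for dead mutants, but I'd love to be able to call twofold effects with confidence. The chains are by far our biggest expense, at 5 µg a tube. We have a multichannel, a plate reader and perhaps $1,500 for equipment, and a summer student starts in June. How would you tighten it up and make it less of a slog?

I'd move to magnetic nickel beads in 96-well plates, buying a plate magnet and shaker. Try 1 µg of chains in a fifth of your current volume, which preserves their concentration and should be plenty for SYPRO Ruby.

Use three quick, timed washes at 10 to 20 mM imidazole with 0.02% Tween-20. Your 40 mM can strip receptor from cobalt, and if bound chains help retain it, dividing by that band shrinks real differences. Unless receptor recovery matches with and without chains, compare blank-subtracted chain signal at fixed receptor input and report receptor separately.

Titrate wild type first and work below half-saturation, where twofold effects show. Run three independent repeats on 26-well gels, each with wild type, a no-receptor blank, a receptor-only lane and chain standards. The rapid Ruby protocol and fixed-size boxes will save hours.

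Before June, check that you can distinguish a half-dose of chains. If not, try an anti-ubiquitin ELISA on immobilized receptor.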